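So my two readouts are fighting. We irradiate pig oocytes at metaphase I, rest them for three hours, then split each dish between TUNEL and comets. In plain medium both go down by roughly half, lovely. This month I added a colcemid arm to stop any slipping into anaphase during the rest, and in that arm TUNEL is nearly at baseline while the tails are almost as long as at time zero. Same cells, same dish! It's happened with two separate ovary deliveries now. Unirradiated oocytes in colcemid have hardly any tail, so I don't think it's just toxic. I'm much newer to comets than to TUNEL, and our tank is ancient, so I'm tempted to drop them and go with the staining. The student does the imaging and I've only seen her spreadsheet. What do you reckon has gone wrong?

Keep the comets, because I suspect they're the ones telling the truth. In mouse oocytes, damaged bivalents recovering in nocodazole become disorganised and lose TUNEL signal while breaks remain, probably because TdT can't reach them. Colcemid could do the same in pig, though that needs testing. Comet lysis strips that packing away. An old tank wouldn't single out one arm twice if the slides ran together, and your unirradiated control argues against toxicity. Colcemid may really be slowing repair too, as microtubules help bring repair factors to chromosomes in mouse oocytes.

First, go through the raw images with your student. Score the fraction of normal cruciform bivalents in each arm, and look for masks that miss scattered chromosomes, which is my second suspect. Check that the comet arms shared a run and that tails were scored as percent tail DNA.

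Next delivery, take unirradiated, freshly irradiated and rested oocytes, each with and without colcemid, for both assays and chromosome shape. The rested colcemid group is the real test, since the disorganisation needs both damage and time without a spindle, so the controls can look fine. Low TUNEL with persistent tails and disorganised bivalents there indicates undetected damage. Try a proteinase K titration, which may recover some labelling, and mix slide positions in the tank.

Run neutral and alkaline comets side by side, especially if the bivalents look normal, since alkaline tails also reflect lesions TUNEL misses. For the repair measurement, I'd drop colcemid and exclude anaphases by Hoechst, or hold them with proTAME, which leaves the spindle standing, after checking the dose in pig.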